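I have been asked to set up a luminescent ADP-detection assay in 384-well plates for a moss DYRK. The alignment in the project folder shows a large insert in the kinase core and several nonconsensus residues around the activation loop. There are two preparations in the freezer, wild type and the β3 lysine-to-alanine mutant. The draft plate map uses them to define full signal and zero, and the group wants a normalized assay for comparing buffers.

Before anything defines zero, I need to assay several mutants and find one that really sits at background. Losing the lysine silences most kinases, but a DYRK with this much altered core may keep around half its activity. Subtracting those wells would then throw away half the real signal.

I will add the activation-loop tyrosine-to-phenylalanine mutant, substitutions at the odd loop residues and a catalytic-aspartate mutant. With wild type, I will find a usable generic substrate and a reaction time in the linear range. Then all the proteins go on one plate in equal amounts, beside a mock purification, at one unsaturated gain and with enough replicates to resolve a twofold difference. Percentage activity is 100 × (mutant − mock) / (wild type − mock). Since ADP can also come from ATP hydrolysis, I will include wells without substrate.

The zero wells get a soluble, well-behaved mutant that reads close to mock. Evidence for active lysine mutants is narrow, so ours may yet qualify. Dominant negativity in moss would not qualify it, because a partly active protein can also interfere with signaling.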